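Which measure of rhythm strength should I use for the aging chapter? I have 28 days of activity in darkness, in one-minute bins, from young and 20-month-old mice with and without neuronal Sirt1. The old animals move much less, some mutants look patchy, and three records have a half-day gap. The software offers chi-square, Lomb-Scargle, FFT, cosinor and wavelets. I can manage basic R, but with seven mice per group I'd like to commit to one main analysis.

Use Lomb-Scargle peak power, normalized to the fraction of variance explained. It handles gaps and is independent of activity scale, although sparse counts still lower it.

Drop the first two days, sum into ten-minute bins, and leave gaps as missing, never zero. In R, use lsp from the lomb package with standard normalization, searching periods of 20 to 28 hours. Take one value per mouse and fit age, genotype and their interaction. Report confidence intervals, since seven per group will only reveal a large interaction.

Show daily activity alongside, and add its logarithm as a covariate in a sensitivity check. Inspect the patchy mutants' actograms too, because a drifting period also lowers power. One value can also hide a rhythm that fades late in darkness. That varies between lines and labs, so check by comparing each record's two halves. If their rhythms come and go, use wavelets for a supporting figure.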